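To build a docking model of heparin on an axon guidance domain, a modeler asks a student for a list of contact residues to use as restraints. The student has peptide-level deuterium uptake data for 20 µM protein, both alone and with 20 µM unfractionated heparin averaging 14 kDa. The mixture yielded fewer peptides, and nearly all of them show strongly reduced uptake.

**Can these data supply restraints?** They cannot do so reliably. Proteins crowding onto long chains can appear protected throughout and yield fewer peptides, even with equimolar heparin.

**What should replace them?** Titrate from five proteins per chain, which requires 20 × 14 / 5000 = 0.056 mg/mL heparin. Run 2:1 and unbound samples too, sampling within 30 seconds.

**Which regions go to the modeler?** Send those reproducibly protected with the least heparin that strengthen with more. This approach has a sparse, mixed record across laboratories, so first verify that coverage recovers and protection localizes.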